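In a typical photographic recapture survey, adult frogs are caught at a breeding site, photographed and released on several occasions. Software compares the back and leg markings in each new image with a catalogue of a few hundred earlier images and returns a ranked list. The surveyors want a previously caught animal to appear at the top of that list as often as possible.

The dark and light patches in these images arise from pigment, reflections and shadows cast by muscles and uneven skin. Posture determines which patches are visible and where they lie. Only the pigment reliably belongs to the individual.

**1. Why is a dried frog sitting in the shade a poor subject?**

Its folded legs conceal markings, and its surface still casts small shadows that obscure real features and supply false ones. Water largely removes those shadows along with the gloss. A swimming frog changes its pose, however, so it needs to be both submerged and held.

**2. How should each image be made?**

Rinse the animal in a separate bath. Put enough clean, amphibian-safe water to cover it in an unpatterned container, renewing it whenever bubbles or debris appear. An assistant holds the ankles, submerges the frog briefly with its back up, and gently draws the hind legs backwards. The legs stay untwisted and slightly bent, with no fingers over their markings.

Block direct light with an umbrella, switch off the flash, and photograph the entire frog through still water, square to its back. Take the best frame and apply whichever of a few saved exposure curves shows the pattern best, since skin tone can shift within weeks. Orient all images alike and select the body and legs, keeping fingertips if cropping would lose pattern.

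**3. How can the surveyors tell whether it works?**

The evidence is limited to one agile frog population, indoors and within seasons, and sitting poses were not tested directly. They should therefore query verified recaptures against a realistically sized catalogue holding one true match each. For k = 1, 10 and 20, they divide the number of true matches ranked worse than k by the pairs queried. This shows how many candidates to inspect. They should also examine failures for features matched on shadows or background, and give observers some matchless queries to reveal false acceptances.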